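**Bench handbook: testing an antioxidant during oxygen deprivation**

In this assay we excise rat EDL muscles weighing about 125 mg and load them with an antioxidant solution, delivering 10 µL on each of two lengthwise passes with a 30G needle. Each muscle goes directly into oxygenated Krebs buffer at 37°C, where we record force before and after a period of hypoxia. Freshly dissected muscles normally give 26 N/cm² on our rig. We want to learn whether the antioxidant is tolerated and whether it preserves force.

The needle travels along a very small muscle twice, just before testing. Its cross-section suggests a loss of a few percent, but expect the punctures to cost about 30% of maximal force.

1. Predict vehicle force as 0.7 × 26, or about 18 N/cm². Tolerated solutions can fall somewhat lower, so such readings alone do not establish toxicity.
2. Pilot untreated, needle-only and vehicle muscles with equal handling times. The factor comes from one laboratory and should give way to our measured ratio.
3. Confirm that needle-only and vehicle forces are close, since 20 µL of saline should add no detectable cost. If vehicle is much lower, examine the solution and volume.
4. Standardize pass number, length and direction, because the tracks cause the loss. For more force, try fewer or shorter passes first.
5. Assess damage at 100–200 Hz, as low frequencies can miss it.
6. Divide post-hypoxia force by each muscle's post-injection baseline, and compare antioxidant with vehicle. This separates protection from puncture damage.
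7. Report absolute specific force too, because protected muscles may still be weaker than uninjected ones.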